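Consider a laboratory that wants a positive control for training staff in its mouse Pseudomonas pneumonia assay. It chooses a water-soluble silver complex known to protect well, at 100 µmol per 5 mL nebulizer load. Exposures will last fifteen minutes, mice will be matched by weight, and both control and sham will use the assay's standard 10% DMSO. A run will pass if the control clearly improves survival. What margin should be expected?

Begin by noticing that a trusted treatment is being placed in a solvent it does not require. Efficacy is a property of a drug, a dose and a formulation together. Adding the same solvent to the comparison group accounts for what it does on its own, but leaves untouched anything it does to the treatment's action.

This reasoning cannot supply the margin, which has to come from experience with the compounds. In water, complexes of this kind can raise survival by roughly seventy percentage points at this dose. In 10% DMSO, little or none of that gain may remain, and a lower dose can outperform it. The supporting evidence is narrow, and the mechanism has not been established. The laboratory should nevertheless be prepared for a small margin, which could lead it to fail competent trainees or distrust a sound assay.

Matching the DMSO in the sham does not protect a high dose of soluble silver from this loss. The positive control should be dissolved in sterile water and judged against infected mice given water on the same day. If the laboratory also wants to know how the control behaves in its screening vehicle, it should add a 100 µmol bridging arm in 10% DMSO with its own sham, while basing the pass criterion on the water pair.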